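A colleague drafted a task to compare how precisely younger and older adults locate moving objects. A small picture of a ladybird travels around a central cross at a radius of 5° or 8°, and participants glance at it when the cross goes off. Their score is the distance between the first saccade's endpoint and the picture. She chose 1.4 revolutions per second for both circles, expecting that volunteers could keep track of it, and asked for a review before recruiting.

Saccades to a revolving object fall short even when it is easy to follow attentively. On her larger circle, expect them to miss about a third of the distance, which she could mistake for poor localisation. The shortfall appears to depend mainly on speed along the path. To keep amplitudes near 85% of the radius, she should limit that speed to about 20°/s. Dividing by each circumference gives 0.64 and 0.40 revolutions per second. These provisional values may not suit older adults, so she should first check amplitude against speed in both groups.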